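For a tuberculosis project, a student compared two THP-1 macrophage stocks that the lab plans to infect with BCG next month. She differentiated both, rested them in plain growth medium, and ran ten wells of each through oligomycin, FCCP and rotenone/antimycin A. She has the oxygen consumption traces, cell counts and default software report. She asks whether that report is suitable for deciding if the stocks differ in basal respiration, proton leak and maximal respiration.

Every oxygen reading combines mitochondrial respiration with a non-mitochondrial background, and subtracting the final reading works only if that background holds steady through the run. It can fail to do so in macrophages heavily infected with mycobacteria, where FCCP followed by the respiratory inhibitors may lift the last plateau above baseline. Basal respiration and leak then require a background from matched wells given vehicle in place of FCCP.

Her infections are still a month away. The cells on this plate were rested and had met no bacteria, so the default calculation is the right choice. She can confirm the report as follows.

1. She should view the raw traces, as for any plate. Oxygen consumption should fall with oligomycin, rise with FCCP and settle well below baseline after rotenone/antimycin A.
2. She should divide the rates by cell count, so that uneven attachment does not pass for a metabolic difference.
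3. The minimum after rotenone/antimycin A in each well serves as that well's background.
4. Basal respiration is the last reading before oligomycin minus the background.
5. Proton leak is the lowest reading under oligomycin minus the background.
6. ATP-linked respiration is the drop from baseline to that oligomycin reading.
7. Maximal respiration is the highest FCCP reading minus the background, and spare capacity is that peak minus the baseline reading.
8. She should average the wells for each stock and repeat with independent differentiations before declaring a difference, since wells on one plate are technical replicates.

Nothing about this plate calls for a second injection scheme or an adjusted background, and she can use the report as it stands. The layout will need another look when she starts adding BCG, particularly at around five bacteria per cell.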